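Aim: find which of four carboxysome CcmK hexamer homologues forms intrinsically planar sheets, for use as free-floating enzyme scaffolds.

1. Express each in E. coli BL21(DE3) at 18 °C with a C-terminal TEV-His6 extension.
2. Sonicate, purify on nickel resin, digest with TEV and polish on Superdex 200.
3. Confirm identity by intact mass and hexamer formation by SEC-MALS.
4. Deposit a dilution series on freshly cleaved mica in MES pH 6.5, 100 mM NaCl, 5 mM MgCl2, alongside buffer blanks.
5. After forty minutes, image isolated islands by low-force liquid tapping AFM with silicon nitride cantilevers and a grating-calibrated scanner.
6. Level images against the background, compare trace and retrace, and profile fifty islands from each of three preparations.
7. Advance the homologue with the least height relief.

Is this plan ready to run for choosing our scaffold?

If the winning homologue later curled up in suspension, I would ask which step had made it look flat. The protein preparation seems an unlikely culprit. TEV cleavage leaves a few extra residues at the C terminus, but all four proteins share that remnant, and it would presumably remain in the working scaffold. Intact mass and SEC-MALS establish identity and hexamer formation, although neither shows the angle at which neighbouring hexamers join.

The imaging precautions also seem reasonable. Low force limits tip compression, trace and retrace reveal dragging, and the grating checks the scanner. Levelling against the background avoids subtracting an island's own shape, while buffer blanks help exclude deposits unrelated to the protein.

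The mica is harder for me to dismiss. It is atomically flat and charged, and the magnesium-containing buffer promotes adsorption. A sheet one hexamer thick can hinge at its joints, so adhesion across its underside could readily overcome a modest preference for curvature. Hexamers may also assemble directly on the surface, producing flat islands from a protein that would form curved patches, tubes or no sheets at all in solution. All four homologues could then show little relief, with the ranking decided by adhesion, packing defects or noise. Dilution and isolated islands reduce crowding, but every island still lies on the same support. Profiling fifty from each preparation would reproduce that bias precisely, and none of the listed checks would reveal it.

I am quite confident that the plan as written risks selecting a sheet that is flat only while supported. I would make one change, which is to base the choice on sheets assembled in solution, in the intended working buffer, with curvature measured by cryo-electron tomography away from the support film and the air-water interfaces. The homologue to advance is the one that forms extended, planar sheets while suspended.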